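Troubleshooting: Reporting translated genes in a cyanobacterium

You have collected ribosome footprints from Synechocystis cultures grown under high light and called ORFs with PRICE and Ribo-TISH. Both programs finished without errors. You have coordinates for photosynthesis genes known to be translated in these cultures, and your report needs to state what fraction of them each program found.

The usual approach is to match stop codons, but these callers often report short fragments inside bacterial genes, and any in-frame fragment shares its gene's stop. Recovery can therefore look several times better than it is. Instead, require the gene and one same-strand call to cover at least 70% of each other:

`bedtools intersect -u -s -f 0.7 -r -a cds.bed -b orfs.bed | wc -l`

Divide by your gene total. Also report results for `-f 0.01` and `-f 0.9`. If recovery falls steeply as the cutoff rises, inspect the lost genes for truncated calls.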